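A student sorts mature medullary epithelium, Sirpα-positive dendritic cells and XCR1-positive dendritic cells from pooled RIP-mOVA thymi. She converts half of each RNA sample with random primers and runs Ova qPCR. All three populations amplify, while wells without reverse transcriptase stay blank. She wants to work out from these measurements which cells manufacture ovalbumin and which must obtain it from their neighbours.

Suppose a population contains S sense and A antisense copies. Random priming copies both, yielding identical amplicons, so signal tracks S+A. Only S encodes ovalbumin.

This could explain why RIP-mOVA appears positive across antigen-presenting subsets while RIP-OVAhi, sharing its promoter, is positive only in mature medullary epithelium. Genuine dendritic expression remains possible.

Two unknowns require two measurements in each line. Reverse-transcribe with the reverse primer for S and separately with the forward primer for A. Quantify against standards, subtract no-primer background, and report S and S/(S+A). Verify by sense-specific in situ hybridization.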